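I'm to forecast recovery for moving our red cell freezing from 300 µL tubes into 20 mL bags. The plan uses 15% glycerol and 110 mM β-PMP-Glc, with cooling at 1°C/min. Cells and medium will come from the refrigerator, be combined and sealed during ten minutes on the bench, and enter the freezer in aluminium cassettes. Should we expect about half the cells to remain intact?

Ten minutes on a bench tells me where the sample is, but a large, chilled volume may stay cool throughout. If a protectant depends on warm contact before freezing, matching the clock time won't reproduce the treatment. And a shortfall can carry the result below the untreated level. That might involve delayed uptake, but the cause hasn't been identified.

These bags will warm more slowly than small tubes, so they may effectively get a cold incubation. Forecasting half could be too optimistic, and we'd probably blame any disappointment on the bags' freezing behaviour.

In small samples, 110 mM β-PMP-Glc gives about 50% integrity after 5–10 minutes at room temperature. On ice, or with no wait, it gives around 20% or less, which is 10–20 points under glycerol alone. I can't assume that partial warming buys partial protection, when even halving the dose can turn benefit into loss. Nor can I transfer those figures to bags, so I'll report only that recovery below control is a real possibility.

I'll bring both liquids to room temperature before combining them, verify that with a probe in a spare bag, and start with a ten-minute hold. Then I'll compare warm and cold bags at 0, 5, 10 and 30 minutes, with matching glycerol-only bags, and base the forecast on their post-thaw integrity.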